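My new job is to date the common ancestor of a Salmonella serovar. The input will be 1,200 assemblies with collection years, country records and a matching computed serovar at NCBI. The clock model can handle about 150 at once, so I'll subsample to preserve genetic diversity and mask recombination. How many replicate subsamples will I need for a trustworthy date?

Every replicate will draw on one list, compiled from someone else's automated calls. Resampling reveals variation within a list, but a consistent fault in who gets listed is carried into every draw.

For reasons still unknown, about one stored SeqSero2 call in twenty can fail to recur locally, with most pointing to one other serovar. I only know that of a single serovar. If it holds for mine, sampling for diversity would favour the outsiders, probably pushing the ancestor too far back while the replicates agreed beautifully.

Before counting replicates, then, I need calls of my own, as NCBI's are no substitute even where the program is identical. I'll type all 1,200 with SeqSero2, SISTR and, from reads, bettercallsal. Disputed groups get an antigen-gene tree with references, plus clustering by cgMLST alleles and by gene content. SISTR's cgMLST name gets no veto, because it can hide a flagellin difference under the original serovar.

I'll drop groups that local calls, tree and clustering all place elsewhere, but none for divergence alone, since serovars can be polyphyletic. Then I'll add subsamples until the spread of dates stabilises, both with and without unresolved groups.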